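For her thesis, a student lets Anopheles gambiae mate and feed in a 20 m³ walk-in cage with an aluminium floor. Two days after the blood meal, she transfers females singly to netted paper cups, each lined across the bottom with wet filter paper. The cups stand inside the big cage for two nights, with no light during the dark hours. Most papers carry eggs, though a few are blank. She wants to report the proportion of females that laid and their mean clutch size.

Question 1. When does an unlit night make egg counts from a walk-in cage misleading?

It does so when females range freely over a large reflective floor. They then often lay on the metal, probably because it resembles water, and the collection dish receives only part of their output. In that case, one places the dish by their resting site and keeps a dim lamp on it overnight.

Question 2. Does this student need such a lamp?

She does not. Each female spent the laying period confined to a cup with wet paper beneath her. None could get to the aluminium, so no eggs could be lost there. Ordinary darkness was appropriate, and a blank cup can be read as a female that did not lay in the time allowed.

Question 3. How should she calculate her results?

She should count the eggs in each cup as usual. The proportion laying is the number of females with eggs divided by the number set up. Mean clutch size is the total egg count divided by the number that laid. Neither figure needs a correction for floor losses.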